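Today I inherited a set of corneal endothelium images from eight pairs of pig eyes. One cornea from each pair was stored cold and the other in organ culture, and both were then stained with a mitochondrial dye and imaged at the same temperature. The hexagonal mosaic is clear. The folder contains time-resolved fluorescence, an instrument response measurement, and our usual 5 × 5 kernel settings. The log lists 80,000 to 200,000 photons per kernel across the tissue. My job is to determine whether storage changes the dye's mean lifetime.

The mosaic reminds me of faint retinal images, where fitting one summed histogram per cell tends to return longer lifetimes than fitting kernels. That offset may arise because a kernel with a few hundred photons contains too few late arrivals to define the slow decay. With data like those, I would measure the offset before interpreting a change.

My lowest count, however, is 80,000 photons per kernel. The shortage is absent, and I expect kernel and cell fits to agree closely. I will use our normal procedure.

1. I will look over the raw decays and count rates for detector pile-up, and exclude folds and torn tissue using the same rules for both storage conditions.
2. I will load the instrument response and fix the fitting window and background treatment for the entire set.
3. I will fit two exponentials to every 5 × 5 kernel by maximum likelihood. The estimator will stay the same throughout, since changing it can shift the results.
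4. I will check that the residuals show no systematic pattern and that reduced χ² is reasonably close to 1.
5. I will normalize the amplitudes so that a₁ + a₂ = 1 and map τm = a₁τ₁ + a₂τ₂.
6. I will average τm over the usable tissue in each field, and then average the fields to get one value per cornea.
7. I will subtract the cold-stored value from its organ-cultured partner and report the mean difference with a 95% confidence interval. My sample size is eight animals, however many cells are visible.

Experience with these fitting approaches is not uniform across laboratories. A colleague who doubts their agreement can sum and fit several cells from one field and compare them with my map. For the write-up, I will state the kernel size, estimator, and photon range, and interpret the paired difference in the ordinary way.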